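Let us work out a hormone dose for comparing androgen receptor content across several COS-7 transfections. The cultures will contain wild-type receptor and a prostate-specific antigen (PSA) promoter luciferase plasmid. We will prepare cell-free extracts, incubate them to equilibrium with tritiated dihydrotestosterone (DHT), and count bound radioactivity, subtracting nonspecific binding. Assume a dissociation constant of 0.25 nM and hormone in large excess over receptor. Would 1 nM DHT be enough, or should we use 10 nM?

Start from what produces a count. Each specifically bound hormone molecule occupies one receptor. At equilibrium, the dissociation constant is Kd = R × L/B, where R is free receptor, L is free hormone and B is their complex. Total receptor is T = R + B, so substitution gives B/T = L/(Kd + L).

With hormone in excess, L is approximately the concentration added. Occupancy is therefore 1/1.25, or 80%, at 1 nM, and 10/10.25, or about 98%, at 10 nM.

This reasoning fails when occupancy is used to predict transcription. In living COS-7 cells with wild-type receptor, the PSA reporter is almost off at 1 nM and strongly on at 10 nM, whereas the synthetic reporter GRE2-TATA-Luc already works well at 1 nM. That contrast varies among laboratories, so low-dose luciferase work begins by comparing both at 0, 0.1, 1 and 10 nM.

Our counts, however, come directly from binding in an extract, and no promoter enters the derivation. Affinity is the right guide. Use 1 nM DHT and divide specific binding by 0.8 to obtain total receptor.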